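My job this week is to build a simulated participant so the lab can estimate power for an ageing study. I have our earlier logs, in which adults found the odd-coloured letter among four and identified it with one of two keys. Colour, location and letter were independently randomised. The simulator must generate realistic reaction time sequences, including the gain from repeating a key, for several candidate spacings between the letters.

The standard shortcut calibrates repetition on consecutive trials, which could make my simulator strictly local even though older responses help at other locations. That possibility rests on little evidence, so I will check our logs. I will fit eight lags together, controlling for colour and location, and estimate different-location response benefits at lag one and lags 2–8. Then I will fit Σ R_k λ^(k−1) g(d_k), with R_k = ±0.5 for repeat or switch at lag k, retention λ and target separation d_k. I will compare flat, same-location-only and exponentially falling g by AIC, checking the winner's lag profile before simulating.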